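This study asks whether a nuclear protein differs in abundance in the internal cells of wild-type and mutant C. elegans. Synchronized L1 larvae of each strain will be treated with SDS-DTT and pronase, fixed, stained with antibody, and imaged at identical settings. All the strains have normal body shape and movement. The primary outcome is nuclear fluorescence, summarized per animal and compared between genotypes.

Pronase time will be decided separately for every tube. Every few minutes, we will examine 1–2 µL under a dissecting microscope, stopping digestion as soon as fragments and dust-like single cells begin to increase. Even without a reported cuticle defect, one strain may need 7 minutes and another 15–30. A time calibrated on wild type could therefore leave a mutant impermeable, mimicking protein loss, or disintegrate it. These timings come from one laboratory, so we will pilot each strain. Absent staining in larvae still intact at 30 minutes will count as technical failure.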